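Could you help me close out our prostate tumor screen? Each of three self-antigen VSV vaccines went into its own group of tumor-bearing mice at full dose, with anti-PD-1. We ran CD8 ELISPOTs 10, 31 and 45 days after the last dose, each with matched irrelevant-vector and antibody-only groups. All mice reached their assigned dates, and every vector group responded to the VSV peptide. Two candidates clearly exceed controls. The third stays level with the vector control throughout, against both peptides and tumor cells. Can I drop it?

A hasty rejection can discard a self-antigen whose response is still developing. That risk arises when the only readout falls near day 10, particularly after a reduced, pooled dose, since responses can emerge by day 30. Your third candidate was given alone at full dose and remained flat on days 31 and 45, with a working assay and matched controls. It has had time to appear, and there is no upward trend to follow. Drop it as negative under this regimen, and move the other two into tumor-control testing.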